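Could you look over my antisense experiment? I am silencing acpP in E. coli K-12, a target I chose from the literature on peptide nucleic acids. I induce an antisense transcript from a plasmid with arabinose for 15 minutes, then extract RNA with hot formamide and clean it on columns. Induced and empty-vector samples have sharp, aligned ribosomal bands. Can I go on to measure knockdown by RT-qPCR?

Yes, use the RNA you have. Formamide extraction can displace ribosomal bands when cells have received a Tat peptide joined to a peptide nucleic acid, which is why such treatments call for a comparison with lysozyme lysis. Your cells transcribe their own antisense RNA, so no conjugate is present.

Treat with DNase, reverse transcribe equal inputs, and amplify a region of acpP outside the antisense overlap. Include controls without reverse transcriptase, normalize to stable reference genes, and compare biological replicates against the empty-vector strain given the same arabinose.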